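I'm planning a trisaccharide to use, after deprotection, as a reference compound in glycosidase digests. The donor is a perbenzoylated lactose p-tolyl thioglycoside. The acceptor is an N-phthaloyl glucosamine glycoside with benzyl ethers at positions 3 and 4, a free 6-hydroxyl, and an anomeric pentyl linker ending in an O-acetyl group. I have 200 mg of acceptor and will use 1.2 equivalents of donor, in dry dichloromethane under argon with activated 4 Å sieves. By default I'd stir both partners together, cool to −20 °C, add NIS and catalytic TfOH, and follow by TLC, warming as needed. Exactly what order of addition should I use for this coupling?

Premixing works provided that the promoter activates only the donor, the acceptor survives the conditions, and its hydroxyl captures the activated donor to give the glycoside.

The acceptor is an O-glycoside with a saturated linker, so it offers neither a competing thioglycoside nor a pentenyl alkene for NIS to activate. Its benzyl ethers and phthalimide tolerate cold NIS/TfOH. Acid-catalysed transfer of the linker acetyl to O-6 is conceivable, but this unactivated, remote ester should react far more slowly than the primary alcohol is glycosylated.

The strongest objection concerns capture. The donor's 2-benzoate forms a dioxolenium ion, which a reactive primary alcohol can attack to give an orthoester. If the sieves consumed too much acid, this isomer could persist, pass for product by mass, and later fall apart. However, TfOH normally rearranges such orthoesters to the β-glycoside on warming, which the plan already allows. Preactivation would generate the same ion and so would not avoid the problem, while leaving the activated donor without a nucleophile. Nothing therefore favours withholding the acceptor.

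For a 5-acetoxypentyl glycoside of about 618 g/mol, 200 mg is 0.32 mmol, requiring about 460 mg of donor (0.39 mmol). Stir both with the sieves in about 6 mL of dichloromethane under argon for 30 minutes at room temperature, then cool to −20 °C. Add NIS (about 110 mg, 0.49 mmol), followed last by TfOH (about 6 µL, 0.2 equivalents relative to acceptor), dropwise as a dilute solution. Follow by TLC, warming towards 0 °C or above as needed, then quench with triethylamine, filter and wash with thiosulfate.

The default order carries little risk for this pair and should be used as planned: donor and acceptor together, then NIS, then TfOH.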